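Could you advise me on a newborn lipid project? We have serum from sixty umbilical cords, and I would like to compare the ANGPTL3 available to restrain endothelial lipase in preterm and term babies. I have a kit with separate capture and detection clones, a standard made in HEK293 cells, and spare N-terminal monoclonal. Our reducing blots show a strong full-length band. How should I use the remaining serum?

Use your spare monoclonal on both sides of the sandwich, biotinylated for capture and labelled for detection. Monomers offer it only one site, so this selects for the inhibitory trimers. Your standard is mostly trimer, but adult serum seems to hold mainly inactive full-length monomer, which your kit counts and your blots cannot distinguish. Cord serum needs its own check. Fractionate a pool by size, with and without separate spikes of wild type and a non-trimerising mutant. Only wild type should raise the early trimer peak. Then compare the babies' trimer concentrations.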